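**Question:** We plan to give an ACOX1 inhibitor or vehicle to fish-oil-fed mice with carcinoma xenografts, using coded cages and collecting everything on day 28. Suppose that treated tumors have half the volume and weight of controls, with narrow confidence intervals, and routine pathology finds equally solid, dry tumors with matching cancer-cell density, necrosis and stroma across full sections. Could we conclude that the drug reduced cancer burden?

**Best answer:** People will worry that calipers invite operator bias, but coded cages keep the measurer from knowing the treatment.

The subtler issue is that you are using a whole object's size as the amount of one thing inside it. That misleads when the other contents make up different shares in different groups. With your diet and drug class it can happen: cancer cells disappear while fluid, necrosis and possibly stroma apparently maintain the bulk. Efficacy then has to be judged from non-necrotic, pan-keratin-positive cells across whole sections.

In the outcome you describe, however, composition matches between arms. Burden is weight times the viable cancer fraction, and an equal fraction cancels from the ratio. So yes, you could conclude that treated mice carried about half as much cancer. Report the volumes and weights with their intervals in the usual way.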